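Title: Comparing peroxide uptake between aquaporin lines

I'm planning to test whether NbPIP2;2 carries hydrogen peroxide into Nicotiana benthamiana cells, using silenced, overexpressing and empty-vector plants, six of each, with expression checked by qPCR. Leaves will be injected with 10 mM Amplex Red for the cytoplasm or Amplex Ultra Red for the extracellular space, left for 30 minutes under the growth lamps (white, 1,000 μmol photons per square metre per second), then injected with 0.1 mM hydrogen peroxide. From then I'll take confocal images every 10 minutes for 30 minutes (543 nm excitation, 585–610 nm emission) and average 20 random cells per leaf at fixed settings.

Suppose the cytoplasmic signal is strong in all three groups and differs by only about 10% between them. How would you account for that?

The dye spends 30 minutes under intense light before you add peroxide. Amplex Red photo-oxidizes to fluorescent resorufin, which sensitizes further oxidation, and illuminated chloroplasts supply peroxide too. Could the dye also provoke the leaf to make peroxide? Possibly, but light alone is enough: converting just 1% of 10 mM dye matches everything your 0.1 mM peroxide could produce.

The strong, similar signals are therefore probably background formed beforehand in all three groups, masking any transport difference. They cannot rule out NbPIP2;2 as a channel. Repeat with much less dye, dark incubation and minimal laser exposure, include buffer-injected controls, and compare each cell's rise from its pre-peroxide baseline.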